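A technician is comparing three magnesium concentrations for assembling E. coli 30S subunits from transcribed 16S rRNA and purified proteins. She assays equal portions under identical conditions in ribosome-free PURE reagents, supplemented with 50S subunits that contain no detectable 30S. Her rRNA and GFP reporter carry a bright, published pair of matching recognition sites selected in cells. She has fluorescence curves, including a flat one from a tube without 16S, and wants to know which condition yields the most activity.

Begin by listing the sources of fluorescence. For condition i,

F(i) = B + aE(i) + bN,

where B is assay background, E(i) is the amount of active engineered subunit, N is the amount of native 30S, and a and b are their outputs per subunit on this reporter.

The last term causes trouble when native ribosomes share the reaction. Their reading of an orthogonal Shine–Dalgarno site varies among labs, from undetectable to about 10% of normal output, and anyone using such a mixture should measure it.

Here the reagents contain no ribosomes and the added 50S brings no detectable 30S, so N is effectively zero. The flat curve without 16S already provides the check. Thus,

F(i) − B = aE(i).

Within the assay's linear range, a cancels between conditions:

E(i)/E(j) = [F(i) − B]/[F(j) − B].

She should subtract the blank at a common time point, compare replicate means and choose the highest. The bright published pair suits this experiment, and redesigning it to exclude native subunits could simply cost her signal.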